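In at least one Salmonella strain, fluorescent reporters carrying the AAV or LVA degradation tag give no detectable plate reader signal from a single chromosomal copy, even with a strong promoter. On plasmids, the same reporters keep about 15% to 60% of their untagged brightness. Choosing a tag by its plasmid performance can therefore leave you with a dark strain, or make an active promoter look silent. Results differ between labs, so check this in your own system.

**Which tag should I start with?**

For a single-copy reporter, start with the slower ASV tag (RPAANDENYAASV), especially with mNeonGreen. This pairing loses about 40% of its brightness but stays visible, and its signal halves within about an hour after translation stops. With a ribosomal promoter, it reveals a drop on entry into stationary phase that untagged mNeonGreen hides. ASV leaves turnover slower with eGFP, mCerulean and mScarlet-I, which lose only about 30% to 60% in three hours relative to untagged versions.

Reserve AAV and LVA for plasmid reporters that need faster turnover. With plasmid-borne mNeonGreen, choose AAV over LVA, which is no faster and doubles cell-to-cell variation compared with no tag.

**Why does the signal disappear?**

The likely explanation is that one gene copy supplies less protein. Proteases might destroy that protein before it becomes fluorescent, but this is unproven. They might instead clear even mature protein too quickly for detection, while abundant protein from a plasmid overloads them.

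**Where does this apply?**

The loss occurs with all four proteins above, for at least one promoter and locus in rich medium. Some plasmid behavior does carry over: ASV dims mNeonGreen about equally in both settings. With other promoters, loci, instruments or species, including E. coli, the loss is unproven, so allow for it and default to ASV.

**How do I check my own system?**

Build untagged, ASV and AAV versions with your intended promoter and locus. Read three independent cultures of each beside nonfluorescent cells, first confirming that the untagged version is clearly visible. One workable way to measure decay is to add 10 µg/ml chloramphenicol and 50 µg/ml spectinomycin, then read fluorescence and OD600 every 10 minutes for three hours. Follow the tagged-to-untagged ratio, since some proteins keep brightening.

If AAV is clearly visible, choose the tag whose decay suits your timescale. If AAV is dark, use ASV, provided it is visible and decays fast enough. Otherwise, try mNeonGreen if you used another protein, or move the reporter to a plasmid.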